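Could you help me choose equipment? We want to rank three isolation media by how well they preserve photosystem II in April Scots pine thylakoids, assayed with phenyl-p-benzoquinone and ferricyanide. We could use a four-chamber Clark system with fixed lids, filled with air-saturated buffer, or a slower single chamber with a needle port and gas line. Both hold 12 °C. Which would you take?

Consider what else your media might preserve. When a preparation both releases and consumes the substance measured, damaging the consumer can look like protecting the producer.

Spring pine thylakoids consume oxygen in the light, even with your acceptors, and in air this can drive the trace downward. A harsh medium could win simply by weakening that uptake, and dark subtraction wouldn't expose it.

Take the single chamber, because pine photosystem II should be compared starting from zero oxygen. Bubble nitrogen through the buffer until it reads zero. Add the sample in darkness, then keep the gas flowing for roughly 8–10 seconds to clear the oxygen that came with it. Once back at zero, stop, seal without bubbles and illuminate for 60 seconds. Treat every preparation identically, and rank the media by their early linear net rates.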